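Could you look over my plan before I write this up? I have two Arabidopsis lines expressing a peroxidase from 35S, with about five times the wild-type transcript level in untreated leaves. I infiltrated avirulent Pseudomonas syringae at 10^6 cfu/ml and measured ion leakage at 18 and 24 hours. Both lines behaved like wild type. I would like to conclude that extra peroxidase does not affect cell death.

First establish that the leaking leaves contained extra peroxidase. Infection can induce a native gene enough to erase a fivefold transcript advantage, and 35S output itself may drop, persist or climb within a day. Nobody knows why labs see different outcomes, so test your own lines.

Repeat the experiment with both lines and wild type, including untreated leaves and mocks for each harvest. At 18 and 24 hours, divide the infiltrated tissue between leakage and expression assays. Measure RNA and protein with primers and an antibody that recognise both native and transgenic products, using references you have confirmed are stable during infection.

The deciding ratio at each time is the infected transgenic level divided by the infected wild-type level. Also divide infected transgenic by mock transgenic to see how much expression is retained.

If protein remains well above infected wild type in both lines, your conclusion is supported for those leaves and times. If the gap closes, the similar leakage may simply reflect similar amounts of peroxidase.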